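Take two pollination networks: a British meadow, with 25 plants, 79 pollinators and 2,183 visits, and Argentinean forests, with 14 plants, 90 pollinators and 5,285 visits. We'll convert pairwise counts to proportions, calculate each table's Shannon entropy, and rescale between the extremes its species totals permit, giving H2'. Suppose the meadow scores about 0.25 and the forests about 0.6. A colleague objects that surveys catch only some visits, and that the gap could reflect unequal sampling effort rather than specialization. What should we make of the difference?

Because we calculate entropy from proportions, multiplying every count by the same factor leaves it unchanged. We then rescale it between limits set by each table's own species totals, so H2' measures how far visits depart from partners meeting in proportion to their overall activity. A representative sample is enough to estimate this.

Effort could still matter if a table were so sparse that chance gaps looked like exclusive partnerships, which would push H2' upward. Here, however, we have thousands of visits in each network, and the rarely seen species carry little weight. The meadow is also the more thinly sampled, at roughly one visit per possible pair against four in the forests. Any remaining inflation should therefore be greater in the meadow, slightly narrowing the gap.

We can read 0.25 against 0.6 as a real difference in specialization. Meadow pollinators use flowers largely in proportion to each plant's share of all visits, whereas the forest species divide up their partners much more strongly.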